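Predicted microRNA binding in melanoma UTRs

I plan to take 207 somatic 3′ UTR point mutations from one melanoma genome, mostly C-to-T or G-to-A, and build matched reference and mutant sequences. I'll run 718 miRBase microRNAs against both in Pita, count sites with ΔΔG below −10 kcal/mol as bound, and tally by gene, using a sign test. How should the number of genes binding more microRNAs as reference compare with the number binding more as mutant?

Genes that bind more microRNAs as reference should outnumber those that bind more as mutant. Expect some genes to go the other way and some to tie, with an overall tilt toward lost binding.

The reason is the mutation spectrum. C-to-T and G-to-A changes, typical of ultraviolet damage, replace a C or G in the transcript with U or A. Where the original base paired with a microRNA, a strong G:C pair becomes a wobble or a mismatch, which weakens the duplex or breaks the seed match. The new base also creates matches to other microRNAs, but these gain an A:U pair, which is typically weaker than G:C by roughly 1 to 2 kcal/mol once stacking is included. Newly created sites are therefore less likely to reach −10 kcal/mol than the sites they replace. Lower GC content can also make the UTR easier to unfold, which Pita rewards, but that should only partly offset the loss, since a mutated base in a site directly affects the duplex whereas it may have been only weakly paired in the UTR's own structure.

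Could the tilt come from choosing this cutoff or this program? For that to be so, another reasonable choice would have to remove the advantage of G:C pairing. That advantage is a physical property of RNA and is built into any energy-based score. Both versions of each sequence also face the same microRNAs and the same threshold. Moving the cutoff by a few kcal/mol will change the counts and some individual genes, but should preserve the direction.

Drop the ties and run the sign test on the remaining genes. If, for example, 100 remain, a split of about 61 to 39 reaches two-sided significance at 0.05. An excess on the reference side would mean that this mutation spectrum tends to reduce predicted microRNA binding, an outcome expected from base composition without any need for selection in the tumor.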